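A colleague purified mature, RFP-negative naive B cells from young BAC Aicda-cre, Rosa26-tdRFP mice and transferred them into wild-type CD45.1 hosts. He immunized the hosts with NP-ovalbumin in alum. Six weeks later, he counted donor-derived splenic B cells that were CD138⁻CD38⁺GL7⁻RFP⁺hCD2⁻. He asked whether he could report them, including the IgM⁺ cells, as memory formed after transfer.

He can. In intact young mice, this driver may label developing B cells, whose naive descendants then outnumber labeled memory. That calls for measuring transitional-cell labeling and adding independent memory markers, although its extent differs among laboratories and should be checked locally. Here, the input cells were already mature and RFP-negative, and the hosts cannot generate reporter-bearing cells. The label therefore arose after development was complete. With his routine input purity check on file, he should keep the usual gate, include the IgM⁺ cells and report the counts without a developmental correction.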